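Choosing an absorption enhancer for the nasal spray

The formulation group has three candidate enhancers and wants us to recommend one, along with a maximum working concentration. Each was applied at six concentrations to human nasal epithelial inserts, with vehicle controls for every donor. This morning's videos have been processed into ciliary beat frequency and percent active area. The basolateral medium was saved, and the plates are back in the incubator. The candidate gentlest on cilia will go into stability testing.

Establish which inserts survived before ranking anything. Frequency and active area come from the same pixel fluctuations, and both can rebound in dead tissue, making a lethal enhancer look gentlest.

1. Assay the saved medium for lactate dehydrogenase (LDH). Wash the filmed inserts, measure resistance, run resazurin and fix representatives, because survival needs evidence independent of video.
2. Calculate viability as 100 × (sample − blank)/(vehicle − blank), matching donor and run because baselines differ.
3. Call an insert destroyed when low viability accompanies high LDH, barrier collapse or histological cell loss. Resistance or LDH alone cannot decide, since injured tissue may recover. No cutoff is validated, so start at 50%, check pilot histology and lock it.
4. Remove destroyed inserts from both fits, however lively they look, and count them against that enhancer as cytotoxic.
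5. Keep survivors' low active areas, which show impairment. Fit frequency only for visible beating above the noise floor.
6. Rank candidates by the highest concentration sparing both tissue and cilia, and cap the working concentration there. Repeat with 30% and 70% cutoffs and with all inserts, and report whether the choice changes.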